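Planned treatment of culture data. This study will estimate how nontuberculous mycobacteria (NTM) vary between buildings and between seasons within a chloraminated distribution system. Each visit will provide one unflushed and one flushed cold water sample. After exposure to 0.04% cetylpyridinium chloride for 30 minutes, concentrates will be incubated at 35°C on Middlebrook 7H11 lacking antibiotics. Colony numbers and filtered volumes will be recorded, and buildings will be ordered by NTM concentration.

A ranking drawn straight from colony totals could put the wrong buildings first. Under these culture conditions, in one chloraminated city system, less than a tenth of isolates from unflushed water at the highest-count taps are confirmed as NTM by MALDI-TOF mass spectrometry. Low-count buildings in that system yield mostly NTM. How far this carries to other supplies is unsettled, so we will establish colony identity before comparing buildings.

**Screening.** For each tap, we will acid-fast stain approximately 20 randomly selected colonies from each flush stage, together with a known NTM control. If nearly all are acid-fast, a few will be identified, and the raw count will be retained if they are NTM. Neither high NTM qPCR values nor general bacterial counts will exempt a sample.

**Identification.** For all remaining samples, at least 10% of colonies will be drawn at random. They will undergo bead extraction and MALDI-TOF against a mycobacterial library, with Bruker Biotyper scores of 1.6 and above accepted. Unmatched isolates will be stained, and those that are acid-fast will be identified by hsp65 or rpoB sequencing.

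**Calculation.** The adjusted count will equal the colony count multiplied by NTM isolates over isolates analyzed, and will be expressed per liter. Fractions will never be pooled, since one shared multiplier would leave a faulty ranking intact.

**Later visits.** Raw counts will be used wherever identification has already shown that nearly all colonies from that tap and flush stage are NTM. Elsewhere, screening will continue. Where many colonies are not acid-fast, we will first try parallel plates containing antibiotics and assess their NTM recovery.

**Reporting.** Adjusted values will be described as recovered, identifiable NTM, and low values will not be taken as evidence of scarcity in the water. We will tabulate raw and adjusted counts, both rankings, and the numbers of picks that remained unidentified or failed to regrow.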